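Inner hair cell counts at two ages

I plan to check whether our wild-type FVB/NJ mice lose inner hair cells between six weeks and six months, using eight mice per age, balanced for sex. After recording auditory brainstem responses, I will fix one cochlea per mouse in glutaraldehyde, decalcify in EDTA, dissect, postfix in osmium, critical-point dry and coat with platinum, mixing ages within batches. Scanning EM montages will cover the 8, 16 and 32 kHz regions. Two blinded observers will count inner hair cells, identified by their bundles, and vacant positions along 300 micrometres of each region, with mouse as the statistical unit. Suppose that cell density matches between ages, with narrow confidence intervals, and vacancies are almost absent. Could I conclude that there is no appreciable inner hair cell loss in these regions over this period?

Scanning EM shows the surface of the organ of Corti, so the main question is whether bundles are a fair stand-in for cells. A living inner hair cell can lose its bundle and be scored as missing, but that error would exaggerate loss and could not explain an almost unbroken row. The opposite error would require many bundles to persist over dead cells. Dying hair cells are normally removed and their positions sealed by supporting cells, so loss accumulated over several months should leave visible gaps or scars.

Neighbouring cells might shift and disguise those gaps, but the number per unit length should then fall. Critical-point drying does shrink tissue and inflate absolute density. To hide real loss, however, it would have to shrink the older specimens more, by just the compensating amount, while the vacancies also went unnoticed. Mixing ages within batches and recording both measures make that coincidence unlikely. Replacement is not a credible explanation either, since the mature mouse cochlea does not regenerate hair cells to any meaningful extent.

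The cochlea has reached its adult length well before six weeks, so the same mapped positions are comparable between ages. Each stretch should hold roughly 35 inner hair cells, which could miss a small lesion nearby, but narrow intervals across mice argue against appreciable regional loss. The known retinal degeneration of FVB/NJ mice arises from a photoreceptor defect and does not compromise these counts. Synapse loss or outer hair cell damage could alter the brainstem responses while inner hair cells survive, but neither would contradict a claim confined to cell number.

On the supposed results, the conclusion is justified, and the work can go ahead as planned. The risk that this method conceals substantial cell death is low. It can be stated with good confidence that these mice show no appreciable inner hair cell loss in the sampled 8, 16 and 32 kHz regions between six weeks and six months.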